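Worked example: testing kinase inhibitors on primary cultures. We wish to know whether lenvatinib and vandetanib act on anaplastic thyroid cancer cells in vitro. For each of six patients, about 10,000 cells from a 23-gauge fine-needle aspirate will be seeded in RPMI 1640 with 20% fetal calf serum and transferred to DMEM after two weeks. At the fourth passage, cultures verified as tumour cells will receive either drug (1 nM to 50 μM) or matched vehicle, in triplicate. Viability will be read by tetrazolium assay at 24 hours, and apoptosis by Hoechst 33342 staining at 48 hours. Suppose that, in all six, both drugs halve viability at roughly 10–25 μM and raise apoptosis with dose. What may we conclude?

We may conclude that both drugs act on these patients' anaplastic thyroid cancer cells in vitro, reducing viability and inducing apoptosis, with half-maximal effects on viability at roughly 10–25 μM.

A needle samples only a small part of a tumour, so one might wonder whether it collected unusually sensitive cells. To overturn the conclusion, though, it would have had to select rare responsive cells from otherwise resistant tumours six times over, with similar sensitivity each time. That is unlikely. An aspirate of about 10,000 cells is a reasonable starting population, the cultures are verified as tumour, and each is compared with its own vehicle control. Sampling might shift an individual estimate, but it is a poor explanation for the shared response.

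The two assays also support each other, since dose-dependent nuclear changes show that cell death accompanies the falling tetrazolium signal. These concentrations are well above the free drug levels reached in patients, so the finding should be stated as direct antitumour activity in culture at micromolar doses.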